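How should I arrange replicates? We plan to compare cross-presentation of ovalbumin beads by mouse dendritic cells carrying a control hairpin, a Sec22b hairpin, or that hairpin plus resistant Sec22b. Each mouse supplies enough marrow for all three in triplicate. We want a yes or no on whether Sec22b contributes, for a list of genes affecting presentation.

Best answer: Off-target silencing is the usual objection, but your rescue arm tests that.

You are removing shared trafficking machinery, which can disable several routes and inflate the importance of whichever gets the blame. Sec22b knockdown can nearly erase storage endosomes carrying the peptidase IRAP and syntaxin 6, and IRAP loss itself hurts cross-presentation. That undermines claims about delivery from the endoplasmic reticulum.

Your list, however, names genes and no route. Even if those endosomes vanish, a defect reversed by resistant Sec22b still means yes.

So replicate as usual. Split each mouse's marrow across all three arms, run them together, and average the triplicate wells. Treat mice as the independent replicates, choose their number from your assay's variability, and compare arms within each mouse.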